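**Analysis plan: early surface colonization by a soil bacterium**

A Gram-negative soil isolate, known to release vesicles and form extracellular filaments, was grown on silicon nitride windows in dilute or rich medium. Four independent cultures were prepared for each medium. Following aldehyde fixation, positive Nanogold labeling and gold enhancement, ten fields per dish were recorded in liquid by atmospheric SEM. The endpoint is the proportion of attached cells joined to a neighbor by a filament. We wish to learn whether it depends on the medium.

**Suitability of the images.** The gold-labeled fields will be analyzed as acquired. This preparation becomes inadequate when released vesicles are being counted, since they can remain indistinct beside well-defined cells. Such an endpoint calls for further membrane staining with osmium, thiocarbohydrazide, a second osmium treatment, uranyl acetate and lead. Our endpoint involves only cells and filaments, both of which enhanced Nanogold displays clearly. No additional staining is scheduled.

**Scoring.** File names will be coded to conceal the medium. A scorer will mark every cell lying wholly inside a field and classify it as connected if a continuous filament can be traced to another cell. A second scorer will repeat a random subset to assess agreement.

**Comparison.** For each culture, connected cells will be summed across fields and divided by all scored cells. We will report the difference in mean proportion between media with a 95% confidence interval, treating cultures as the replicates.

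**Scope.** Conclusions will concern connections within roughly 2–3 µm of the window, the depth accessible to the instrument.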